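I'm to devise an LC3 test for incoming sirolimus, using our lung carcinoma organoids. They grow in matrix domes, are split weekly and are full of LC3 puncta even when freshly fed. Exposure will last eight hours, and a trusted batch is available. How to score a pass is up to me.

Whatever I count will be passing through a temporary stage, so its numbers depend on how soon it leaves. In maturing mouse cortex, sister astrocyte pairs exaggerate cell division because they separate slowly, and some probably never do.

My puncta might leave sooner under treatment, hiding increased autophagy. Demanding more of them could condemn good sirolimus.

In high-flux renal cancer cells, active mTOR inhibitors can cut puncta and LC3-II within hours by speeding clearance. I can only suspect that in organoids, so I'll measure the direction before writing criteria. I'll run trusted drug and vehicle three separate times, with and without enough chloroquine to accumulate LC3, checking viability. If LC3 falls, a pass will need a comparable fall that chloroquine prevents, plus phospho-S6 loss with sirolimus alone.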